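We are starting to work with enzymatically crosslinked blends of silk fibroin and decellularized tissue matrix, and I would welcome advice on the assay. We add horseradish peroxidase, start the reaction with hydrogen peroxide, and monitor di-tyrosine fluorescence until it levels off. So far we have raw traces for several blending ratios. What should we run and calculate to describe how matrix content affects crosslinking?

Design the assay around a background that moves. Once enzyme and peroxide are both present, the matrix's native fluorescence can decline for something like ten minutes, with a larger decline at higher peroxide levels. The usual corrections, a starting baseline or a sample without peroxide, contain no reaction and so miss it. Corrected that way, matrix curves can go negative, while blends may look normal and still read low.

Begin by plating matrix alone at every concentration you use, silk alone, and each blend. Give them all the same HRP and peroxide doses. The reacting matrix wells are the essential control. Add matrix without HRP to follow drift.

Measure at 360 nm excitation and 460 nm emission just before peroxide, straight after it, and then no more than five minutes apart. The first of these readings is F(0), unless the addition dilutes the sample noticeably, when you should use the second.

Next, find tmin, the time at which the mean matrix-only trace stops falling, for each batch and concentration. Then calculate these quantities for each well:

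- The silk curve is S(t) = F(t) − F(0).
- The blend curve is B(t) = F(t) − F(0).
- The matrix curve is E(t) = F(t) − F(tmin), starting at tmin because earlier crosslinking cannot be resolved.
- The matrix loss, reported separately, is D = F(0) − F(tmin).

Display B(t) together with S(t) + E(t), treating the sum as a prediction that may fail. Silk might protect the background or bond with the matrix, and either would lift the blend above it. See whether your interpretation survives adding D to the blend's plateau, and leave it unresolved if it does not.

Finally, test gelation independently, since rising fluorescence does not guarantee a stable gel. Support for this approach comes from one matrix source, so try several peroxide levels on yours, with and without enzyme. A matrix that never dips can simply be zeroed at the start.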